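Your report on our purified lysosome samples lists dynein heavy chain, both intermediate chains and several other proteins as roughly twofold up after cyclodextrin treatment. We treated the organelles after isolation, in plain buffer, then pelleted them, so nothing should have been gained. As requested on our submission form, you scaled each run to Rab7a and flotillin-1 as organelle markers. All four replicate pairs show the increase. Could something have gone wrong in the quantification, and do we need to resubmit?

The increase is most likely an artefact of the scaling, and you shouldn't need to resubmit. Cyclodextrin extracts cholesterol, and on isolated late phagosomes this can strip Rab7 and flotillin while dynein stays bound, even though Rab7 recruits it. If your treatment removed about half of each marker, scaling to them would make every retained protein appear twofold higher. That would happen in all four pairs, so the agreement between replicates doesn't rule it out.

This pattern may not hold in every preparation, and lysosomes could differ, so we should test it with the existing data. We would go back to the unscaled intensities and compare both markers with a panel of integral lysosomal membrane proteins, such as LAMP1, LAMP2, LIMP-2, NPC1 and the V-ATPase a subunits. If the markers fall against that panel while dynein stays level, the scaling is responsible. We would then reissue the report normalized to the panel median, with paired statistics. One quick check you can make now is to look up LAMP1 and LAMP2 in your report. If they are also up about twofold, that is very nearly the answer.

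A second possible contribution is leakage from damaged lysosomes. Because equal amounts of peptide are normally injected, losing luminal contents makes the remaining proteins a larger share of the sample. Cathepsins and other soluble hydrolases falling against the membrane panel would reveal this, and it is why we wouldn't rely on total signal alone. If dynein is still raised after renormalizing, we would check its individual peptides and any imputed values, then consider whether it pelleted more efficiently after treatment.

Please hold off interpreting the current fold changes, including proteins listed as unchanged, since those may really have fallen along with the markers. To confirm at the bench, blot matched proportions of pellet and supernatant for Rab7a, flotillin-1, LAMP1, cathepsin D and dynein intermediate chain. Keep any leftover supernatants at −80 °C for this. New samples would only be worthwhile if the membrane panel itself proves inconsistent, in which case we would suggest submitting paired pellets and supernatants from equal starting amounts.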